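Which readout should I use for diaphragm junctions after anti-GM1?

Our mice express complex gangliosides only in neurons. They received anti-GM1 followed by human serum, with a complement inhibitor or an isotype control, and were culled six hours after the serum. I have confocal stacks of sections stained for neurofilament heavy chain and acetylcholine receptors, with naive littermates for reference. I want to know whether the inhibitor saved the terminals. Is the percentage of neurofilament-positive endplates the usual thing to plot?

Best answer: Plot the percentage with unbroken branches instead. This soon after injury, a wrecked terminal can still contain bright bits of neurofilament. It passes a positive/negative test just as a healthy one does, so even substantial protection can vanish from your graph.

Set your definitions using pilot injured and naive sections, then have someone hide the treatment labels. With only bungarotoxin displayed, mark 100 or more endplates per mouse. Turn on neurofilament and sort them into normal (continuous, clear branches), fragmented (separate pieces or dots, however bright) and absent (nothing above background). Scroll through each stack, since projections hide gaps and sectioning can create them.

Each mouse contributes one value, 100 × normal / (normal + fragmented + absent). Show all three classes, and never merge fragmented with normal.

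Naive tissue should be almost entirely normal, and another blinded scorer should agree with you. Check for similar antibody binding, and compare your scores with complement staining and respiration. The evidence base is small, so those checks matter. Also, fragmentation does not prove permanent denervation.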